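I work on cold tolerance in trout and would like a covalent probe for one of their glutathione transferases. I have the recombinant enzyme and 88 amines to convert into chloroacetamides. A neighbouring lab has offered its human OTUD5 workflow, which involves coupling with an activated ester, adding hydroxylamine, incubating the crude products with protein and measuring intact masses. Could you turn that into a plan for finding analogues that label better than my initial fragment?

The detail that catches my eye is that your hydroxylamine quench comes from another protein's workflow. OTUD5 tolerates it, yet some recombinant enzymes in that same family lose their MS signal with quenched libraries. This rests on screening observations rather than controlled work, but it makes borrowing the step unsafe. For a trout transferase, treat tolerance as unknown and settle it with three samples.

1. Prepare a reagent blank using the recipe in step 4, with plain DMSO replacing the amine solution. Split it and quench half, aiming for a nominal 100 µM hydroxylamine in the assay.
2. Add DMSO, quenched blank or unquenched blank, each diluted a hundredfold, to 0.5 µM enzyme. Start with 25 mM HEPES pH 7.5 and 50 mM NaCl for 24 hours at 4 °C.
3. Compare absolute protein signal in a single LC-MS run, since normalised spectra hide a loss. Retain the quench if its blank matches DMSO. Drop it if only the unquenched blank matches, and purify your products if neither does.
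4. Make the library by adding 20 µL of each amine, at 10 mM in DMSO, to 20 µL of DMSO containing N-(chloroacetoxy)succinimide (2 equivalents) and diisopropylethylamine (3 equivalents). Check conversion by LC-MS after 1 hour, then apply the workup you chose.
5. Screen at 50 µM under the conditions in step 2, alongside DMSO-only wells, reagent-only wells and your initial fragment.
6. Exclude compounds that label more than once. Unquenched ester can acylate protein amines and may overstate labelling, so compare only samples given the same workup.

Run the three samples before committing your amines. If the enzyme is tolerant, expect the quenched blank to give about the same signal as DMSO. With that result, screen all 88 quenched and confirm the single labellers that surpass your fragment as purified compounds.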